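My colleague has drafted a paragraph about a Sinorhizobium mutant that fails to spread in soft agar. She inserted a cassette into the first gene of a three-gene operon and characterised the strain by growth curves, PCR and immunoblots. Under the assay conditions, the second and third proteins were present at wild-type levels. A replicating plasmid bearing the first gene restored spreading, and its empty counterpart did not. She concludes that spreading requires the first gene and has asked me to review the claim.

Her conclusion is sound. Rescue of an insertion early in an operon deserves a second look when the insertion may have shut off the genes behind it. Under those circumstances, the plasmid can apparently recombine at the locus and restart their expression, so that recovery gets attributed to the wrong gene. Neither an empty plasmid nor a set of matching clones would expose that.

Her immunoblots show that this mutant already makes normal amounts of both downstream proteins under the conditions in which it fails to spread. The defect therefore exists with those proteins present, and there is no lost downstream expression for a recombinant to regain. Mapping plasmid junctions or rebuilding the mutation as a deletion would add work without addressing a live alternative.

The standard controls are enough here. Spreading is lost when the gene is disrupted, returns when it is supplied, and is unaffected by the backbone. I told her to include the blots beside the plate photographs and submit the paragraph as written.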